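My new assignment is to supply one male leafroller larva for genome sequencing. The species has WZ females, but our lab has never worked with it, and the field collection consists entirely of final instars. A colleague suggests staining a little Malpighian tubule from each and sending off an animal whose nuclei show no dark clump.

I should choose the specimen by finding its testes, or rear it and sex the pupa. An empty-looking nucleus is too little evidence at this age. The W clump can fade as a female develops: in *Lobesia botrana* it is plain in third instars yet may be gone from the large nuclei of fifth instars. Other leafrollers retain it, and I do not know which pattern ours follows. I can check by staining final instars with confirmed ovaries. Until those prove reliably positive, even a beautifully stained negative remains unsexed.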